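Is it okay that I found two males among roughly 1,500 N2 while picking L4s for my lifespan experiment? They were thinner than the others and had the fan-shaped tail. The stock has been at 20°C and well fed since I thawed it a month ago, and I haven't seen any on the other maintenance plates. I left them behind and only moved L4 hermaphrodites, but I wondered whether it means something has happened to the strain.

Yes, that's completely normal. N2 produces males at around 0.1 to 0.2% through spontaneous loss of an X chromosome during meiosis, and two in 1,500 is right in that range.

Picking L4 hermaphrodites was the right thing to do, because they haven't mated yet, so carry on with the lifespan as planned. Have a quick look at the first transfer and remove any male that slipped through, since mating shortens hermaphrodite life. Maintaining the stock from a few L4 hermaphrodites will keep males rare, and there's no need to thaw again.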